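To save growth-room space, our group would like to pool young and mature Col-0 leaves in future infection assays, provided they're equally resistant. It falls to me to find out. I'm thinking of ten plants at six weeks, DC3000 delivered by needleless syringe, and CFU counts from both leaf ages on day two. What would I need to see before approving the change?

Matching wild-type counts won't be enough. DC3000 can reach the same level at both ages while its coronatine-deficient mutant multiplies more in young leaves. Other labs' results are mixed, so I need to look in our plants. I'll give both strains separately at OD600 0.0002, confirm equal starting counts, and get each strain's young-minus-mature gap in mean log₁₀ CFU/cm² at 48 hours. Confidence intervals and an age × strain test will show whether wild type understates the difference. If either strain shows a clear gap, we keep the ages separate.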